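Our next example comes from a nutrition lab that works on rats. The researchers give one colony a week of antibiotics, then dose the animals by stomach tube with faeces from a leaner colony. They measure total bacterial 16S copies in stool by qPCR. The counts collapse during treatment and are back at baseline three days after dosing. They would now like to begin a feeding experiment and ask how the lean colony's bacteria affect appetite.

A microbiome specialist would notice that this assay counts everyone's bacteria together. Survivors can restore the total without any transplant. So sequence the stool, alongside both untreated colonies and antibiotics-only rats, and look for donor variants replacing native ones. Three days is also early. In depleted Jackson mice, gavage needs about a week, whereas living with a Taconic donor takes about a day. Try pairing compatible rats, but check their timing yourselves. And pilot each direction, because gavage can work one way only, and sharing a cage may not fix that.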